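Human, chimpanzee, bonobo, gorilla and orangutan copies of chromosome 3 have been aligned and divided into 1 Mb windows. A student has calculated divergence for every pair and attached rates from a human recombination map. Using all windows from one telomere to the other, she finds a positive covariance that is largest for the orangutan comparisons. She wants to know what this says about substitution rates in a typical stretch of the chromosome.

The windows include both ends, which in apes recombine heavily and diverge roughly 5% faster. To see their effect, write divergence as ancestral diversity plus substitutions, d ≈ π + 2Tk. Its covariance with recombination r then has slope 2·Cov(k, r) against split time T.

Splitting the windows equally into middle and outer groups gives

Cov(k, r) = ½Cov_middle + ½Cov_outer + ¼Δk·Δr,

where each Δ is the outer mean minus the middle mean. With large Δr, even a small Δk can outweigh a negative middle term. Removing the ends can thus reverse the slope.

She should confirm the terminal upturn, recompute each pair's Cov(d, r) without the outer quarters, and plot it against T beside the original. She should also vary the cutoff and resample common blocks across pairs.

Increasingly negative values indicate slower substitution in high-recombination interior windows, provided ancestral diversity cannot explain the change. Purifying selection is one interpretation, with exon density, GC content and mutation rates still to consider. Evidence is limited and mixed, so she should test other chromosomes too.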